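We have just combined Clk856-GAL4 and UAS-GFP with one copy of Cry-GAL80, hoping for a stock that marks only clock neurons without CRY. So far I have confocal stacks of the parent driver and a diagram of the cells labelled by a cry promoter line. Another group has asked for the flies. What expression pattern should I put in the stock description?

A neuron stays green when enough of its GAL4 remains unbound by GAL80. Your stacks therefore reflect a balance that will differ between cell types. The promoter diagram may show weak activity amplified through GAL4, and even CRY-containing cells can make too little repressor for a strong driver.

With DvPdf-GAL4, for instance, a single Cry-GAL80 copy removes the fifth small ventrolateral neuron and the CRY-positive dorsolateral neuron. It leaves the PDF-positive small ventrolateral neurons, CRY notwithstanding, and seemingly the CRY-negative dorsolateral cells. That qualitative pattern may not hold for Clk856.

Make a provisional table: CRY undetectable means retained, CRY with moderate driving means lost, and CRY with intense driving means uncertain. Then dissect the finished stock together with siblings lacking the repressor. Assign identities with PER, PDF and CRY staining, and follow axons, which can reveal losses that counts miss.

Describe only what you observe, stating the insertion and copy number. If CRY-positive cells persist, try doubling Cry-GAL80 or adding a repressor specific to them, and inspect the brains again.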